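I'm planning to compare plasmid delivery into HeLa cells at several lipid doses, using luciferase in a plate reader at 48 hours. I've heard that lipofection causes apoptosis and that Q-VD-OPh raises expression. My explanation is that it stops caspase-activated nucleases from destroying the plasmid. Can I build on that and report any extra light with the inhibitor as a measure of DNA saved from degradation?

Your reader sums light from the whole well, so it cannot distinguish more surviving cells from more plasmid per cell. Lipofection can kill upwards of half the cells in a HeLa culture, and Q-VD-OPh prevents most of the caspase-dependent part of that death. The expressing fraction by microscopy can roughly triple, but transfected cells may simply be staying alive. Protection from nucleases is possible, as is better uptake, and extra light would establish neither.

You can build on the survival benefit. At each lipid dose, give wells either 100 µM Q-VD-OPh or matched DMSO 20 minutes before the complexes, and keep the treatment present until you read the plate. Include untransfected wells too.

In parallel wells, use a GFP plasmid, collect the floating cells with the attached ones, and score dye exclusion and fluorescence. Total cells × viable fraction × positive fraction among viable cells gives your yield.

Choose the lipid dose by that yield, and report any extra light as increased expression per well, without converting it into DNA delivered or protected.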